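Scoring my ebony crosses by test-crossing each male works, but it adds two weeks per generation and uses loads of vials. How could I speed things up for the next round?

I'd switch to PCR genotyping, which gives you the answer in a day. Set up each candidate male in his real cross, remove him after three or four days once larvae appear, and genotype him. Keep only the carriers' vials. If half should be carriers, eight males will almost always give you at least one, and twelve gives you a comfortable choice.

Squash each male in 50 µl of 10 mM Tris pH 8.2, 1 mM EDTA and 25 mM NaCl with 200 µg/ml fresh proteinase K. Incubate for 30 minutes at 37°C and five at 95°C, then use 1 µl in a PCR of about 35 cycles. If vials are the main cost, genotype a clipped wing in 10 µl first and cross only the carriers, although yields are less consistent.

The assay depends on your allele, so look up its lesion in FlyBase and confirm it in your stock. Flanking primers suit an indel such as the roughly 500 bp deletion in e^11, a large insertion needs a third primer inside it, and a point mutation needs a restriction digest or sequencing. With e^1, the annotated exon 2 insertion site can give a wild-type-sized product, making carriers look wild type. This may not hold for every stock, so amplify across it in dark homozygotes first. If you get that band, treat the lesion as unknown, or use e^11 if any loss-of-function allele will do. If the lesion is unknown, sequence a few fragments of ebony from both parent stocks and use a difference as your marker. Validate on both homozygotes and a known heterozygote, and run one last round alongside your test crosses.

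If you only need to follow the chromosome intact, dominant markers are easier still. Keep ebony opposite a marked third chromosome and choose offspring by the marker's absence, passing it through males or using a balancer to prevent recombination. Beware that TM3 and TM6B usually carry ebony themselves, so your allele over either will look dark. This approach won't clean up the linked background during a backcross, which needs recombination in females.

For the very next round, you can save the two weeks without any new assay. Mate each numbered male to ebony testers for two days, then move him straight into his real cross. The test offspring emerge just in time to tell you which vials to keep.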